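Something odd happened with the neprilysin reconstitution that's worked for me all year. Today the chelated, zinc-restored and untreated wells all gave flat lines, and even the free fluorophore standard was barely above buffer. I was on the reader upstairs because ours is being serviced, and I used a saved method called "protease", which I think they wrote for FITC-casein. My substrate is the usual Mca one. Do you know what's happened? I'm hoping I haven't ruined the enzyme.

It's almost certainly the wavelengths, and your enzyme is probably fine. A FITC method excites at about 485 nm and reads at about 520 nm, where Mca is essentially invisible. The free fluorophore standard is the giveaway, because it should be bright whatever state the enzyme is in.

Make a new method with excitation at about 320 to 328 nm and emission at about 393 to 405 nm, or copy your usual values. If the upstairs reader uses filters, check that a suitable pair is actually fitted. Select top reading, then read just the standard and a buffer well. Set the gain afresh, with your highest standard at roughly 70 to 80% of full scale, since gain values don't transfer between instruments.

If you still have today's plate, reread it. The reactions will have carried on, so bright untreated and zinc-restored wells beside dim chelated ones would show that the enzyme is active. You'll need fresh reactions for initial rates, with a standard curve on the same reader.

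If the standard is still weak at the right wavelengths and gain, check the read height and plate definition, and remove any lid or seal, which may absorb UV. Then try a fresh dilution of the standard. If that fails too, the reader may not be able to excite that far into the UV, so borrow one with a xenon lamp and monochromators before using more enzyme.

Once it works, save the method with your name and "Mca" in the title, leaving theirs unchanged.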